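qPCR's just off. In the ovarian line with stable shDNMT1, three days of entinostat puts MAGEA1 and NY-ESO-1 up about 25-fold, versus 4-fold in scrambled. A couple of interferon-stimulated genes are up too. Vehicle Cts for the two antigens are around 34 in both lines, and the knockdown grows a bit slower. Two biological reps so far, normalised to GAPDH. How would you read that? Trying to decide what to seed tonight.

It looks like real cooperation between DNMT1 loss and HDAC inhibition, which fits partly demethylated promoters becoming easier to activate. I'd trust the direction more than the size, because a vehicle Ct of 34 is near the detection limit and makes fold changes unstable. Compare the treated samples directly: you should have roughly Ct 29 to 30 in the knockdown against 32 in scrambled, in both replicates.

The interferon genes could reflect viral mimicry from derepressed retroelements, but entinostat or the hairpin itself could also raise them. Check whether they are already up in the vehicle-treated knockdown.

Tonight I'd seed the following, in priority order:

1. Set up the third replicate in six-well plates, with both lines given vehicle or your current entinostat dose. Seed the knockdown slightly heavier so that both vehicle wells finish at 70 to 80% confluence, and include wells for DNA, protein and cell counts.
2. Add a second DNMT1 hairpin if you have one, since an off-target effect or adaptation of the stable line is the main alternative. Otherwise, give parental cells 100 to 300 nM decitabine daily for three days, then entinostat, with single-agent controls.
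3. Include scrambled cells with 1 µM decitabine as a positive control, which should also supply cDNA for standard curves.
4. If cells allow, add entinostat at threefold below and above your dose, to see whether the knockdown is simply more drug-sensitive.

At harvest, use more cDNA and add two reference genes, such as TBP and RPLP0, because HDAC inhibitors can shift GAPDH. DNase-treat and run no-RT controls, as trace genomic DNA can give a Ct of 34. Blot for DNMT1 and acetyl-H3 to confirm knockdown and comparable drug action.

If the effect holds with independent DNMT1 depletion, measure methylation at both promoters and blot for NY-ESO-1. DNMT1 also helps recruit HDAC1/2, so silencing might be weaker even with methylation unchanged. That is uncertain for an ovarian knockdown, but if methylation matches scrambled, compare HDAC1 and H3K27ac at the promoters by ChIP. If only the original hairpin shows the effect, try fresh transductions or siRNA before building on it.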